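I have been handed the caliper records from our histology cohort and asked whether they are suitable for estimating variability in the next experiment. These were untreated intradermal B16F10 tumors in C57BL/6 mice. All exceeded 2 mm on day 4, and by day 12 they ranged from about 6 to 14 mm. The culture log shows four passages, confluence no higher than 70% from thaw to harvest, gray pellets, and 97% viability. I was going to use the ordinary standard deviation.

Could poor cells explain the smaller tumors? I would suspect that if the dishes had become crowded and the pellets black, since overgrown B16F10 loses tumor-forming ability without necessarily losing viability. This culture stayed under 80% throughout, so that explanation does not apply.

Well-kept cells normally give tumors of roughly 5–15 mm by day 12, and these fit. I will keep every measurement, calculate the standard deviation as planned, and use it to size the next experiment's groups.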